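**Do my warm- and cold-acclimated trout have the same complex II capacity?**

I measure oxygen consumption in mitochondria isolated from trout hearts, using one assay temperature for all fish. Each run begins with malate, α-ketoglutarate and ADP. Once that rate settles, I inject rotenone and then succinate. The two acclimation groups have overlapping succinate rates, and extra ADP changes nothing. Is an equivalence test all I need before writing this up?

**Best answer:** You first need runs containing glutamate, because no statistical test can distinguish equal capacity from shared inhibition.

Your opening substrates still matter after rotenone. Through aspartate aminotransferase, α-ketoglutarate favours the formation of oxaloacetate, which inhibits complex II, whereas glutamate consumes it. In mouse brain mitochondria, this is the likely reason that α-ketoglutarate can cut succinate rates by around 40% or more and conceal a moderate group difference. Trout heart may behave differently, so test it.

Split each fresh preparation. Run one portion as before. Give the other 10 mM glutamate and 2 mM malate, with no α-ketoglutarate. Follow with 2 mM ADP, 10 mM pyruvate, about 1.5 µM rotenone and 10 mM succinate, titrating for your tissue. Include pyruvate in the first portion too, so that only the starting substrate differs.

Calculate suppression as 1 − (succinate rate with α-ketoglutarate / succinate rate with glutamate), and see whether the acclimation effect depends on the background. Base your equivalence test on the glutamate runs. Until then, name the substrates in your report and say that a difference could have been masked.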